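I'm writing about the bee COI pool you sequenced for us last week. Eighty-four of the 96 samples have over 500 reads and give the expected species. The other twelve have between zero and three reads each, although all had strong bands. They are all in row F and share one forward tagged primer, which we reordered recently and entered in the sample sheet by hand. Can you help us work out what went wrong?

The likeliest explanation is that the row F forward tag in the sample sheet doesn't match the primer in the tube. Strong bands show that the PCR worked, so your reads are probably sitting in the unassigned file and can be recovered without resequencing.

First, compare the sheet with the sequence on the supplier's paperwork, and both with your original design. Look for a typo, a reverse complement, a stray space, or primer bases included in the tag field. If the sheet is wrong, correct it and demultiplex again. If the order was wrong, use the sequence actually supplied, provided it is distinct from your other tags.

If they all agree, we can search the unassigned reads for the COI forward primer, in both orientations, and count the tags beside it. An abundant unexpected tag paired with your twelve reverse tags would identify row F. Should those reads have no forward tag, the primer was probably supplied untagged. It is also worth checking for another row with extra reads and mixed species, since a duplicated tag would send row F there.

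If there is no trace of them anywhere, row F was probably missed during pooling, and the leftover products can go into the next run. A missing or duplicated tag is best fixed by repeating those twelve PCRs with a verified primer. Please send us the sheet and order confirmation to get started.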